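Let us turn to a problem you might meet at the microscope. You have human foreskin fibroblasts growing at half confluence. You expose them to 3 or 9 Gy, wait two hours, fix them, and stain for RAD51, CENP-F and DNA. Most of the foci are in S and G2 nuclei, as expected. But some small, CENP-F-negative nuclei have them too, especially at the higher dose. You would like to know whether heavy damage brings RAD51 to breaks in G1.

Ask where those cells were two hours ago. Your stain gives their phase at fixation. The G2 checkpoint is imperfect, and a cell hit in G2 or mitosis may finish dividing, handing you two damaged cells that really are in G1. Would a short EdU label catch them? No, because their mother had already copied her DNA. Shams lack the damage, and replicates just repeat the error.

So you prevent division in a parallel culture. Set up four groups: sham with vehicle, irradiated with vehicle, sham with nocodazole, and irradiated with nocodazole. Add the drug at 50 nanograms per milliliter one hour before irradiation, and keep it there until fixation, even if you replace the medium. That continuity matters most, because any gap lets daughters through. Your treated shams should collect mitoses without anaphases or telophases.

Next, clean up the gate. Early S cells have little CENP-F, so keep EdU present throughout and discard labeled nuclei. Discard mitotic and 4N cells too, since cells that slip out of arrest can look like G1.

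Score about two hundred G1 nuclei per group in each of three experiments. Record the positive fraction and, where foci crowd together, total focus area times mean focus intensity per nucleus. Subtract the matching sham, separately for drug and vehicle.

If nocodazole removes the response, it probably came through division. If the response stays, you have support for recruitment in G1, although you have not shown completed recombination. If it shrinks, suspect both. Make sure irradiated S/G2 cells still form foci in the drug, or you may merely have suppressed recruitment. Stain for RPA as well, because RAD51 needs resected DNA.

The evidence here is narrow, with division inferred rather than watched. You can check by tracking live cells, which is also the right choice for long recoveries, since prolonged arrest itself causes damage.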